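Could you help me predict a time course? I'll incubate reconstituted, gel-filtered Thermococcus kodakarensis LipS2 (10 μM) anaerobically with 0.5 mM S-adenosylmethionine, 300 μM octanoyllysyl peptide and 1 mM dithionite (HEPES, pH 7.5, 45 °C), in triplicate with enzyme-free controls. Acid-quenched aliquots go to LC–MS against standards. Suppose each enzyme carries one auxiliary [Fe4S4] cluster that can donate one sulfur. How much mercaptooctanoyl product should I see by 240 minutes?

My starting arithmetic is that 10 μM enzyme donating one sulfur each gives 10 μM mercaptooctanoyl peptide, with SAM and peptide in large excess. That is a ceiling only if a spent enzyme stays spent, so I need to follow it through the four hours.

Early on, LipS2 is reduced, cleaves SAM and gives up a sulfur from its auxiliary cluster. It is then left with a damaged cluster, but as a hyperthermophile's protein at 45 °C it probably remains folded, with its ligands available. Around it are iron and sulfide from other spent clusters, potentially 40 μM and 30 μM respectively, plus any adventitious material that survived gel filtration. These are anaerobic, reducing conditions much like those used for reconstitution, so some sites could be rebuilt.

Meanwhile, the dithionite is ageing. In warm water it gives mainly sulfite and thiosulfate, but can also yield sulfide. At 1 mM it contains 2 mM sulfur, so only 0.5% would have to reach product to double my estimate. Iron can be reused, making even a small sulfide supply significant. The enzyme-free controls would miss this because insertion still requires LipS2.

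Working the other way, some enzyme will be inactive, 45 °C is cool for it, and reductant depletion and accumulating 5′-deoxyadenosine may slow it. I therefore expect any repair to support only a few turnovers.

My best prediction is an initial rise towards 10 μM followed by slower continued formation, reaching very roughly 10–30 μM at 240 minutes. The actual rate needs measuring, but I would not assume a plateau at one equivalent or take excess product as evidence that one cluster donates several sulfurs. To identify the source, I would reconstitute with ³⁴S-sulfide and look for increasing ³²S product at later times, alongside a reaction using a sulfur-free reductant such as titanium(III) citrate.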